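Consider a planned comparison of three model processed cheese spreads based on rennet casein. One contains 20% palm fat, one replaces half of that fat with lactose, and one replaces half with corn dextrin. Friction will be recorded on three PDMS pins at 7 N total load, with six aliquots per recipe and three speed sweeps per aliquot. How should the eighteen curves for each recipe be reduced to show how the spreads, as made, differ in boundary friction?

Begin with the history of the material in the contact. Sweep 1 starts on intact spread, whereas sweeps 2 and 3 start on spread that has already been sheared. In full-fat and lactose-containing spreads of this type, the later boundary peaks are lower and narrower. With corn dextrin as the only fat replacer, the curve changes less. Droplets merging into a lubricating film could be responsible, as could damage to the casein gel, but neither is proven, and the derivation needs neither.

At a given speed, write the friction coefficient for aliquot i and sweep k as

μ(i,k) = F − D(k) + e(i,k).

Here F is the first-sweep value for the recipe, D(k) is the drop by sweep k, with D(1) = 0, and e is random scatter. Averaging across aliquots reduces e but leaves D untouched. The three possible summaries therefore estimate different things.

- Pooling all sweeps estimates F − [D(2) + D(3)]/3.
- Discarding the first estimates F − [D(2) + D(3)]/2.
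- Averaging only first sweeps estimates F.

If D were equal for all recipes, it would cancel when they were compared. Because it depends on formulation, the first two summaries mix differences between intact spreads with differences in their response to sliding. More replicates cannot remove that error.

The procedure follows from this.

1. Load a fresh 1 g aliquot on clean surfaces and record three sweeps.
2. Establish that the drop does not come only from the pins. Clean the surfaces and run another fresh aliquot on the same pins. If the high first peak does not return, condition the pins and retest.
3. Complete six aliquots per recipe.
4. At each speed, calculate M(k) = [μ(1,k) + … + μ(6,k)]/6 and its standard deviation for each sweep number.
5. Compare the intact spreads using M(1), and present M(2) and M(3) separately as the behaviour of sheared material.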